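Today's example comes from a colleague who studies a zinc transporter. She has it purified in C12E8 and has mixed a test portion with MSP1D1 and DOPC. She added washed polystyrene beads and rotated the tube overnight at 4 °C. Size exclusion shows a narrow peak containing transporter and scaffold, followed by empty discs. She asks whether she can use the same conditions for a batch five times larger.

You may remember that cold assembly can give poor Nanodiscs even with a fluid lipid such as DOPC. That problem arises when methyl-β-cyclodextrin removes the detergent. Capture is fast, lipid exchange probably falls behind, and the remedy is 10–15 minutes at about 30 °C before chilling.

Now look at what removes her detergent. She uses beads, which take it up gradually. There is no sudden capture by cyclodextrin, and so that concern gives us no reason to warm her protein. The usual rule of working above the lipid's phase transition applies, and DOPC is fluid at 4 °C. Her narrow peak agrees. She should go ahead in the cold.

Let us walk through the larger batch. First, she multiplies the amounts of transporter, scaffold and lipid by five, keeping their concentrations and ratios unchanged. She should use the same stocks if possible, because a protein stock that has been concentrated further may carry more detergent.

Second, she lets the components equilibrate in the cold for as long as she did before. Meanwhile she washes five times the mass of beads and keeps them wet. This preserves the ratio of beads to detergent.

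Third, she adds the beads and rotates the tube gently overnight at 4 °C, choosing a vessel in which they stay suspended without making foam.

Fourth, she draws the liquid off the beads and centrifuges it cold to remove aggregates. She loads the supernatant on a size-exclusion column in detergent-free buffer, splitting it between runs if the volume would overload the column.

Finally, she follows absorbance at 280 nm and runs the fractions on a gel. She pools those in which transporter and scaffold appear together ahead of the empty discs, and checks function with her usual assay. If the profile matches her test portion and the protein is functional, the batch is ready to use.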